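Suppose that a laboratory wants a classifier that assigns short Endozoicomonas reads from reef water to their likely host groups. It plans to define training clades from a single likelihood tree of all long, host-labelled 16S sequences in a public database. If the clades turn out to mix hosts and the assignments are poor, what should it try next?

The training labels rest on a multicopy gene, sampled one copy per record. When a genome's copies differ enough, sequences gather by copy type, cutting across the organisms' relationships. The classifier may thus have learned copy types, and abandoning it could discard a real host signal.

The next step is to rebuild the training set. Endozoicomonas can possess divergent 16S paralogs, with perhaps a third of sequences outside the dominant type. Identify diagnostic positions from complete genomes, classify all references of at least 1,400 bases, and retain one type. Because inference methods may still differ on about two-thirds of splits, train only on host clades common to likelihood, parsimony and Bayesian trees. Finally, remove other types from the water reads, flag those missing the diagnostic positions, and assign the rest to broad host groups at, for example, 80% confidence.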